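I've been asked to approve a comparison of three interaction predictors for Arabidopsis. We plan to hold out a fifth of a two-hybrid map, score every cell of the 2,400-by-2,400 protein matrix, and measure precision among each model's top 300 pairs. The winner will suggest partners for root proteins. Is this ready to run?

My hesitation is that one number will cover two kinds of case, and one may be much easier. When something incidental lifts a score, whoever has most of it looks best at what the score was meant to measure. Brain imagers meet this with an MRI index of water movement along vessels: nerve fibres crossing in the same direction add signal, so more crossings look like more movement.

My incidental ingredient is the diagonal, where each protein meets itself. In human two-hybrid data, self-pairs can be positive tens of times as often as other pairs. I can only suspect the same of Arabidopsis, but if so, a model fond of the diagonal could win while finding almost no partners. Retesting wouldn't expose it, since real homodimers confirm.

So I'll amend the plan. First I'll check the base rates, dividing self-interactions by N and other interactions by N(N−1)/2, for N proteins. Then I'll count the self-pairs in each top 300. I'll remove the diagonal and training pairs from the candidates, drop self-interactions from the held-out positives, and take a new top 300. That precision will choose our model, and self-interaction prediction will get its own comparison.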